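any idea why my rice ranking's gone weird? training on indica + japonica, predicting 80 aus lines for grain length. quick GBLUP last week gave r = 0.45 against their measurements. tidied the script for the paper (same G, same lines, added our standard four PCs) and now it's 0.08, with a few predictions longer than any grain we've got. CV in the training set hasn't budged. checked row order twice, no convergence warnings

It's very likely the four PCs. As fixed effects they aren't shrunk, and aus lies outside your training groups. A PC that separates aus may barely vary in training, so its poorly estimated slope gets multiplied by huge, varying aus scores, giving impossible lengths and swamping the ranking. Your CV never makes that extrapolation, so it looks fine.

PCs don't hurt in every dataset, so check by rerunning without them, then plot their scores for all lines.

- If 0.45 returns and aus sits far outside the training range, that's the extrapolation. Multiplying each PC's scores by its coefficient will show the culprit.
- If 0.45 returns but the aus PCs were calculated separately, the axes don't match either. They need the training centring, scaling and loadings.
- If it doesn't return, something else changed in the tidying, so diff the two scripts.

For the paper I'd use plain GBLUP with an intercept as the only fixed effect, since G already captures the structure those PCs describe. Report the PC version as a sensitivity check, and say that you compared both on the aus lines. If a coauthor wants structure handled explicitly, give CV accuracy within indica and within japonica, which also shows how much of the pooled figure is just the difference between them. A fixed indica/japonica factor can cost accuracy too, probably because it discards group differences that help estimate marker effects. Test any such version by leaving out each whole group in turn and scoring accuracy within it.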